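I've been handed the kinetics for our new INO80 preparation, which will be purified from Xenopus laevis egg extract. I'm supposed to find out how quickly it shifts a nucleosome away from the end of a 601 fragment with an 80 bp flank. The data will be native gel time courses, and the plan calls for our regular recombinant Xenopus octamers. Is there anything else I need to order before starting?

I remember that these octamers cause trouble with budding yeast INO80. At 10°C it slides them roughly fiftyfold more slowly than yeast nucleosomes on this kind of DNA, so anyone measuring its speed needs yeast H2A, H2B and H3.

My enzyme comes from the frog, though. Xenopus histones are its own, which means our regular stock is already the natural substrate and I have no second species to compare. I won't order any other histones. I'll assemble the usual nucleosomes and run the time courses with a no-ATP control.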